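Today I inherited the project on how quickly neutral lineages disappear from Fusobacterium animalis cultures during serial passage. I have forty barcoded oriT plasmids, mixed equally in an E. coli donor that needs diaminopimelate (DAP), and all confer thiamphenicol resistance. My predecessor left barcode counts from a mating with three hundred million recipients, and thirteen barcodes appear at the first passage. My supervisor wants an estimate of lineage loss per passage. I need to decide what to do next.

I cannot call those 27 absent barcodes losses during passage. At 10^-8 to 10^-7 transconjugants per untreated recipient, that mating probably produced only 3 to 30 founders. I need a complete starting population first.

For 95% confidence of getting every barcode, I want k × ln(20k) independent transfers. With k = 40, that is about 270, or 2.7 to 27 billion untreated recipients. I will allow extra, since the pool may drift and some colonies will be siblings.

I also want more from each cell. A 42°C pulse would be easy, but I have no good reason to expect it to help this organism. Ethanol is the better bet and might give me four times the efficiency.

I will start the donor about 9 hours ahead. The recipient gets about 6 hours of anaerobic growth in tryptic soy broth plus 5 µg/mL hemin and 1 µg/mL menadione. I will spin both down (3,500 × g, 5 minutes) and wash them with antibiotic-free medium. The recipient alone then spends 15 minutes in 12% (vol/vol) ethanol, which I must wash away before it meets the donor. Next I will mix them in 1 mL of supplemented broth, pellet them (1,500 × g, 5 minutes) and spot them on Columbia agar with hemin, menadione and 300 µM DAP. They stay anaerobic at 37°C for 18 to 20 hours, then go onto anaerobic plates with 5 µg/mL thiamphenicol and no DAP.

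Since the ethanol advice comes from one strain, I will rehearse with several independent cultures, each split into ethanol, heat and untreated portions. I need viable counts before and after, plus total colonies, because a better ratio caused by dead recipients gives me no extra founders. Heavy killing would mean lowering the dose or time. Total yield will also decide my donor ratio.

Once genotyping confirms all forty barcodes, I will pool verified clones evenly, sequence passage zero and measure losses against that baseline.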